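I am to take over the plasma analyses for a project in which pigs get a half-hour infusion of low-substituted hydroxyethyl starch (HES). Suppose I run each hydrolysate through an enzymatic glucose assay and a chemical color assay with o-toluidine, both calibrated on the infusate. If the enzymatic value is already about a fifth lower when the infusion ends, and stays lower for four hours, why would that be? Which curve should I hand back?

The enzymes see only unsubstituted glucose, whereas o-toluidine also counts substituted glucose. So I know the enzymatic assay reads low whenever the degree of substitution (DS) exceeds the calibrator's. I also know that an early, lasting gap does occur in pigs infused this way.

I am less sure of its cause. Most likely, amylase cleaves the lightly substituted starch, which is cleared first, and most of the four-hour rise in DS is over before the infusion is. But interference or nonlinearity in the color assay could contribute. Calculating DS as 1 − unsubstituted/total glucose won't settle that, because an error in either measurement would look like a DS change.

Could I just align the curves at the first sample? I can't, because the pig metabolizes starch while receiving it. That tube is neither an agreement control nor a basis for rescaling.

My controls should be pre-dose plasma and cold plasma spiked with infusate across the sample range, processed at once. I'll put these through both assays beside end-of-infusion and final samples from a few animals.

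For each, I'll boil 1 ml with 0.5 ml of 35% KOH for an hour, add 12 ml absolute ethanol, leave it on ice for an hour, and spin at 3000 rpm for another hour. The pellet gets 50 minutes of boiling in 5 ml of 2N HCl, then cooling, 5 ml of 2N NaOH and filtration. In the hood, I'll boil 0.5 ml of filtrate with 5 ml of 0.6 M o-toluidine in acetic acid for 20 minutes, cool it and read at 405 nm. Another portion goes to the enzymes.

If blanks are high or the spikes disagree, I'll fix interference or calibration first. If only the post-infusion samples disagree, the chemistry favors total glucose, although that is an inference. In that case I'll measure and report total glucose for every time point.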